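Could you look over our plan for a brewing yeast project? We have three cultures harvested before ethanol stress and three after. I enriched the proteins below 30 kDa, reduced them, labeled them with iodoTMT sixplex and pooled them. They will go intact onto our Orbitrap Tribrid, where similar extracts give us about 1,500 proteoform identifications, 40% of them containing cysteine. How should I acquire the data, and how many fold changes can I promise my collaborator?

Promise about 350, provisionally, and give every precursor two MS2 scans: CID at 25% normalized energy to identify it, and HCD at 80% to quantify it. Intact proteins shed reporters poorly at energies that produce good sequence fragments. A single stepped HCD scan at 30/40/50% may therefore deliver all six channels for only a quarter of your cysteine-containing identifications, however accurate those ratios look.

Your yield is identifications × cysteine-containing fraction × reporter completeness. Stepped HCD predicts 1,500 × 0.4 × 0.25 = 150. Paired scans sacrifice roughly 30% of identifications, yet predict 1,050 × 0.4 × 0.6 ≈ 250. That is the figure to give for the unfractionated pool, so 350 depends on fractionating it, at several times the instrument time.

Isolate at 2 m/z, and use FAIMS with stepped compensation voltages if available, since it can raise the yield substantially. Report only cysteine-containing proteoforms showing all six reporters.

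These planning values rest mainly on bacterial material and one instrument. Before committing, run a yeast pilot, count the share of cysteine-containing identifications with complete reporters, and recalculate.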